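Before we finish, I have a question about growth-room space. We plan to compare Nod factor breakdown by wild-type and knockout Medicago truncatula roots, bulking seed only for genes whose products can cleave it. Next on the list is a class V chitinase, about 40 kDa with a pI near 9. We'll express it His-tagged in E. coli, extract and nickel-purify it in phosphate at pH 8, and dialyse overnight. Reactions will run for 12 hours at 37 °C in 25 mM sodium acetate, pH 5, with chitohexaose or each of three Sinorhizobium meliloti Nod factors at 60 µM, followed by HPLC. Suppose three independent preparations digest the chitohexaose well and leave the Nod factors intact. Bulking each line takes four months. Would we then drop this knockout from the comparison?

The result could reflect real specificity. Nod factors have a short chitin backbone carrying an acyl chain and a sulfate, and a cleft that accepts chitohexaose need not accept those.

But if the substrates bind differently, must conditions that suffice for one suffice for the other? They need not, so chitohexaose cannot vouch for the Nod factor reactions. You have chosen pH 5 without knowing this enzyme's preference, and it arrives there after purification about a unit from its pI and a night of dialysis. Repeating that three times tests neither choice.

Argument alone would not tell you which way to move, and the acidity of cell walls might even encourage you to stay at pH 5. It took an experiment to find that one such protein can digest chitin oligomers and spare Nod factors under your conditions, yet cleave them when used fresh at neutral pH. This is not established for the whole family, and whether handling or assay pH matters more is unresolved.

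So keep the knockout on the list for a retest lasting a few days. Extract and elute at pH 7.5, mix at once with an equal volume of glycerol, bring to pH 7 and skip dialysis. Dilute the enzyme that day to about 0.25 µg/mL in 25 mM phosphate, pH 7, keeping your substrates, time and temperature. Run an empty-vector preparation alongside, and commit the four months of bulking if cleavage products appear only with the enzyme.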